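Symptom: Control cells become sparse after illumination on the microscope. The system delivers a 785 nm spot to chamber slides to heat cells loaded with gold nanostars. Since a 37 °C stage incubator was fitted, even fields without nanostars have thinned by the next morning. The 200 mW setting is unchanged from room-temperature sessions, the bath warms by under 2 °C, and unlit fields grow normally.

Suspect excessive power first. Cells starting at 37 °C may withstand only a fifth to a third of what they survived when cool. A negligible thermal dose computed from the bath does not exclude injury inside the spot.

To fix this, keep the incubator on and expose separate particle-free chambers to 0, 20, 40, 60, 80 and 100 mW for the usual duration. Count cells and assess viability at 24 hours, then operate below the first setting that causes loss. The expected reduction is poorly characterized across instruments, so go lower if 20 mW also harms cells.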